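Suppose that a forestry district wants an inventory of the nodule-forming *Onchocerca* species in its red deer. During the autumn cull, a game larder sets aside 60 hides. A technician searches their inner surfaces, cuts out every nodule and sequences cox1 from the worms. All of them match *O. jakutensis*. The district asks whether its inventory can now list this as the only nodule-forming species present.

It cannot, because skinning sorts the parasites before anyone counts them. Nodules of *O. jakutensis* adhere to the hide, whereas those of *O. flexuosa* mostly remain in the fascia of the back muscles. An inventory requires both surfaces.

Attend skinning, choose deer regardless of visible nodules, and give each hide and carcass the same number. Search the inner hide, particularly over the lower back and thighs. Before any trimming, search the carcass fascia from the shoulder blades to the sacrum, and then the thighs. Record the surface and body region of every nodule. Identify the worms by morphology and cox1 or nd5 sequencing, since position alone does not establish species. Calculate each species' prevalence among the deer whose relevant tissue was examined, and tabulate species by surface to see how complete the separation is at this larder.

Until then, the inventory should give the proportion of the 60 hides with confirmed *O. jakutensis* and state that *O. flexuosa* was inadequately sampled and may be common.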